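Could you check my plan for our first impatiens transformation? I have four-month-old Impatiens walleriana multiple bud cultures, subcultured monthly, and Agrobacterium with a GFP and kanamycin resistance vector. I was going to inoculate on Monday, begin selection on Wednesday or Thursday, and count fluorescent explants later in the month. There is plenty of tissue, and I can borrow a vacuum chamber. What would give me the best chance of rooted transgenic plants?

Move the start of selection to Sunday. These buds respond poorly to two or three days of co-culture and much better to six or seven. You can afford the delay if you keep them nearly dry, which suppresses overgrowth for up to ten days. Leave the vacuum chamber for now.

Cut 5 mm clusters and soak them for 30 minutes in bacteria at OD600 0.5 in half-strength MS, pH 5.4, with 30 g/L sucrose and 200 µM acetosyringone. Draw off the liquid. Give each 100 mm dish a filter paper, about 40 µL of inoculation medium and ten clusters, with no agar. Keep them dark at 24°C for the full six days, checking for desiccation and bacterial growth.

Next, use bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin. Allow five to eight weeks for shoots, elongate them, and root at 35 mg/L kanamycin. Confirm uniform fluorescence and integration, counting one event per original cluster.

The timing rests on little evidence, so use spare tissue to try three, five, seven and nine days too.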